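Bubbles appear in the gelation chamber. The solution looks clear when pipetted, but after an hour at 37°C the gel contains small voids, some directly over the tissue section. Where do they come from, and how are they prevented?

Most likely they are dissolved air coming out of solution. Cold monomer holds more gas than it can at 37°C, and tissue provides places for bubbles to form just as the gel sets around them. Trapped air and leaks are the other two usual causes.

1. Dissolved gas gives small, round bubbles that appear during warming. Degas the monomer under vacuum for 10 to 15 minutes at room temperature, then chill it capped before adding TEMED and, last, APS. Mix by gentle pipetting, since vortexing puts air back. Removing oxygen speeds polymerisation, so keep the mix on ice and have the chamber ready.

2. Air trapped during assembly gives bubbles on the section, especially at folds and lumens, which can start too small to notice. Keep the tissue wet and soak it in cold gelling solution for about 30 minutes if your recipe includes an inhibitor such as 0.01% 4-hydroxy-TEMPO. Otherwise, soak in monomer without initiators. Pipette only to the first stop, wet the lid with a drop of mix and lower it slowly from one edge.

3. Leakage or evaporation gives larger, irregular voids that spread from the edges. Fill the chamber completely, check that the spacers lie flat and incubate level in a sealed, humid box. Avoid pressing the lid, which draws air in when released.

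To tell them apart, cast a blank chamber and one with a spare section, each with and without degassing. Photograph them under a dissecting microscope immediately and after 15 and 60 minutes at 37°C. Bubbles present at the start were trapped, new ones prevented by degassing were dissolved gas, and those confined to tissue despite degassing suggest incomplete wetting.

If they persist, let the gel set at room temperature for about an hour before your usual 37°C incubation.

Your existing gels may still be usable. Photograph the voids before digestion so that you can measure well away from them, as the neighbouring tissue can expand unevenly.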